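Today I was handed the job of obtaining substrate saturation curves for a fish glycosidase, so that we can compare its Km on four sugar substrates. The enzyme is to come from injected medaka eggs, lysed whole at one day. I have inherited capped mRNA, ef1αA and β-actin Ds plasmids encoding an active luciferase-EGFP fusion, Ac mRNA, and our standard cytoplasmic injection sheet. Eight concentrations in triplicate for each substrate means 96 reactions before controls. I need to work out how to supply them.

My curves will depend on measurable rates at low substrate concentrations, so I need the richest lysate I can get. The standard sheet is designed to put material into the embryo. I have no such requirement, because I am grinding up everything.

I could screen the three constructs in cytoplasm, but they would come out about even and I might discard the best one. In yolk, ef1αA should rise roughly 3.5-fold, while mRNA barely gains and β-actin falls somewhat. That leaves about a fivefold gap between the plasmids. I will therefore use ef1αA in the yolk.

First, I will combine that Ds plasmid at 10 ng/µL with Ac mRNA at 100 ng/µL. Doubling the DNA would cost eggs without adding enzyme.

Next, I will load one-cell eggs into wells, without turning the cell toward the needle, and inject 2–4 nL into each yolk. Somewhat fewer will survive, so I will start with a quarter extra.

I will incubate at 28°C and stop at one day, as waiting longer loses activity. Almost every survivor should be green, and fluorescence concentrated in the yolk is what I want to see.

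Then I will homogenize the positives without removing yolk, initially using 50 µL of buffer for every 40 eggs, and keep the cleared supernatant. Uninjected eggs will get identical treatment.

I cannot assume that a gain established only for one reporter in one strain holds for this glycosidase. My first session will cover each construct at both sites, scored as activity per positive egg × survival fraction × positive fraction. Counting green eggs alone would tell me little.

Finally, I will pool lysate from the best condition, confirm that product accumulates linearly, subtract the uninjected rate at each concentration, and fit v = Vmax[S]/(Km + [S]). I will report apparent Km values, since this is a fusion in crude extract.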